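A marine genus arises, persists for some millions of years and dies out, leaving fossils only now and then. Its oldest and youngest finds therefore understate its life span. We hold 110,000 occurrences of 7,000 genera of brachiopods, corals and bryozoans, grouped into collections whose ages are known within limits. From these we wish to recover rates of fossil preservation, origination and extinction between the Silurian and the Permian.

If finds accumulate at rate q, a genus originating at age s and vanishing at age e leaves q(s − e) fossils on average. With constant q, the chance of an unrecorded stretch of length d is exp(−qd). Preservation and life spans must therefore be estimated together.

Our genera have 14,000 endpoints. PyRate's default Metropolis-Hastings sampler proposes changes and accepts or rejects them, which is too slow here. Gibbs sampling instead draws endpoints directly, given the current rates.

Now let q vary among lineages according to a Gamma distribution, as -mG does. A sparse record could then reflect a short life, poor preservation generally, or a poorly preserved lineage. A chain may move badly through this more complex model, which is the likely reason that Gibbs with -mG can converge falsely. Since flat traces and effective sample sizes describe only visited territory, each replicate can pass inspection while disagreeing greatly with the rest. The error has no established frequency, size or direction, so it must be avoided. The procedure follows from this.

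1. Truncated records create edge effects, so include Ordovician and Triassic finds. Fossils collected together share an age, so draw one per collection for each of ten replicates.
2. Preservation may change over time, so apply -PPmodeltest and put any shifts at stage boundaries, or series boundaries for very long records. Estimate the prior's rate with -pP 1.5 0, which is unrelated to -mG.
3. Run Gibbs without -mG for 10 million iterations, with 10% burn-in, lengthening until every effective sample size exceeds 200.
4. Replicate spread mixes dating uncertainty with sampler failure, so overlay preservation rates by bin before pooling. Independent chains on identical ages isolate the sampler's share.
5. Both samplers should now give virtually the same rates and times, so check a subset against the one-to-one line.
6. Gibbs sacrifices resolution in diversification, so take each replicate's mean endpoints into LiteRate using -ginput. Begin with 200 million iterations, confirm convergence and pool after burn-in.

These checks validate the computation alone. Report that lineage differences in preservation were ignored, and examine them, where they matter, with -mG and Metropolis-Hastings on subsets.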